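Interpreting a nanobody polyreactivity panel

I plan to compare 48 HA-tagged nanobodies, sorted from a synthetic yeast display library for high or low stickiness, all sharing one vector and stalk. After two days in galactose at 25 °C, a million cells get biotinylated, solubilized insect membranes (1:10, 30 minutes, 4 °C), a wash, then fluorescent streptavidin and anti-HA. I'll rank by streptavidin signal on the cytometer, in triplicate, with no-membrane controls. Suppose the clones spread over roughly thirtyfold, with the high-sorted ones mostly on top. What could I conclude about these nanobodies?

My first thought is that streptavidin signal depends on both how sticky a nanobody is and how many copies sit on the cell. A shared vector and stalk don't guarantee equal display, because folding and secretion vary with sequence. For display to explain the result, though, it would have to vary by something approaching thirtyfold and favour the high-sorted clones. Among expressing cells with a common scaffold and induction, I'd roughly expect differences of a few fold. That could swap neighbours but is unlikely to create the whole spread. The anti-HA stain already lets me check, by gating on expressing cells and comparing streptavidin at matched HA intensity. It would also expose any clone that looks clean merely because it barely displays.

Next I wonder whether the signal could come from something other than nanobody binding to the membrane preparation. Direct binding to streptavidin would show in the no-membrane controls, and membrane sticking to the yeast wall should be similar across clones and visible on the HA-negative cells. A clone might specifically recognize one insect protein, but that is an improbable explanation for a whole group from a synthetic library binding such a complex mixture.

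Finally, many copies on a cell can hold multivalent membrane material through weak contacts, so the signal includes avidity. That is useful for detecting stickiness and applies across the panel, but it means thirtyfold in fluorescence isn't thirtyfold in affinity.

I'd conclude that these nanobodies differ substantially in polyreactivity as measured by this reagent, and that the sort largely enriched for the intended phenotypes. I'd trust the broad high, intermediate and low ranking, report HA levels alongside it, and read little into close ranks. Extending the claim to soluble protein would take testing a few purified clones from each end against unrelated antigens.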